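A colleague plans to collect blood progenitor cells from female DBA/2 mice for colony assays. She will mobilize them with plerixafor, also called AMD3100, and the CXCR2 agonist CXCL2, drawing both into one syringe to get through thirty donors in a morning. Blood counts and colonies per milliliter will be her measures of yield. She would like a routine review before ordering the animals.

I would change the shared syringe before approving this. AMD3100 injected simultaneously with CXCL1, which acts on the same receptor as CXCL2, causes rapid death in marrow-reconstituted C57BL/6 mice, wild-type animals among them. Such mice seem fine when they receive 5 mg/kg AMD3100 intraperitoneally and then, 20 minutes afterward, 40 µg/kg CXCL1 intravenously. Reports from different groups do not fully agree, and applying either outcome to her strain and chemokine is an extrapolation. Still, the minutes saved hardly justify risking thirty donors.

She should first ask whether plerixafor alone would supply enough colonies. If she needs both, the protocol should specify the order, routes and wait above, with a dose chosen for CXCL2 itself.

A handful of mice should then receive that regimen alongside vehicle and single-drug groups, under constant observation and approved humane endpoints. She should take counts at baseline and at 1, 2 and 3 hours, and check progenitor yield too. I recommend ordering only the pilot animals now, and the rest when the sequence proves well tolerated and more productive than either drug.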